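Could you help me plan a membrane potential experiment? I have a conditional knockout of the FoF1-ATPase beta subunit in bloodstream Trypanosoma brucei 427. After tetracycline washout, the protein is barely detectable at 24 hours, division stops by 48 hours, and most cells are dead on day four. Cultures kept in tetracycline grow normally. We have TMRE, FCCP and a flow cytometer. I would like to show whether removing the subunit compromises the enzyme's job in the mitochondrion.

Your cells stop dividing within two days and then die, which indicates that depletion has gone beyond whatever reserve the enzyme had. A direct TMRE time course is the right experiment.

TMRE misleads when a partial knockdown leaves enough ATPase to sustain both potential and growth. Such lines are better exposed by their sensitivity to carboxyatractyloside, which blocks the carrier supplying the enzyme's ATP. That assay needs growing cells. Yours would die in the drug-free wells, so go ahead with the equipment you have.

1. Wash out tetracycline, split the culture, and restore tetracycline to one half. Prepare three independent pairs and keep them at comparable densities.
2. Sample at 0, 12, 24, 36 and 48 hours. Count the cells and save material for a beta-subunit immunoblot each time.
3. Stain equal cell numbers in warm medium for about 30 minutes at 37 °C, using a low, nonquenching TMRE concentration. Keep staining and handling identical throughout.
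4. Include unstained cells and an FCCP-treated aliquot of each culture to establish the depolarized baseline.
5. Run the samples promptly. Gate on intact single cells and exclude dead ones with a spectrally compatible viability dye.
6. Subtract the matching FCCP median from each sample's median fluorescence. Divide the corrected value for depleted cells by that of their tetracycline-maintained partner.
7. Plot this ratio alongside cell counts and protein abundance. Add a blue native immunoblot from an early sample if you also want to demonstrate loss of assembled complexes.

Expect near-complete ATPase loss to collapse the potential within about two days. Give most weight to a decline in cells that are still intact, because dying cells depolarize for many reasons. Protein loss followed by depolarization and then death would support the conclusion that the subunit is needed to maintain the potential.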